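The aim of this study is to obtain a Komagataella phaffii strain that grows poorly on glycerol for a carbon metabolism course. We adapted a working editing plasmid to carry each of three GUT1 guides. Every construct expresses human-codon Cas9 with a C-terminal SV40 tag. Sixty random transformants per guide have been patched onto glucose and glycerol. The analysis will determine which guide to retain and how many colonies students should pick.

These scores arise when a nuclease enters the nucleus and cuts GUT1, and faulty repair inactivates the gene. Each frequency therefore reflects the nuclease construct as well as the guide.

The construct becomes a particular concern when a plasmid is converted to MAD7. In that setting, an inherited SV40 localization signal can depress editing by an order of magnitude, and the host's Set7 signal should be compared with it across coding sequences. Our plasmids express Cas9, for which SV40 works in this yeast. We will therefore keep the nuclease cassette and compare guides in the usual way.

For each guide, we will divide the number of patches growing well on glucose but poorly on glycerol by the number growing well on glucose. We will report this proportion, p, with a 95% binomial confidence interval, and retain the guide with the highest value. Students will pick ln(0.05)/ln(1−p) colonies, rounded up, for a 95% chance of finding a disruptant. The reference strain will be frozen once sequencing confirms a frameshift.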